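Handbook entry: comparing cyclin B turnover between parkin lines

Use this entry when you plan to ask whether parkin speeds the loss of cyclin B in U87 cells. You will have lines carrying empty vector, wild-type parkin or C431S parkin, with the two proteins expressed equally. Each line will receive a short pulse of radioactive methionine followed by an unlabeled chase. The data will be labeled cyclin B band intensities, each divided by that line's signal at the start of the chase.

1. Compare the constructs directly. C431S is misleading when total cyclin abundance is used to infer degradation, because the mutation also impairs repression of cyclin mRNA. Here you follow only protein made during the pulse. Transcription affects how much gets labeled, and dividing by the starting signal removes that difference.

2. Chase with excess unlabeled methionine, so that protein made later contributes negligible signal.

3. Collect equal portions of culture at time zero and at several later times, because a rate is best estimated from a series.

4. Immunoprecipitate cyclin B, run the gel and subtract background from each band, so that the signal tracks the labeled protein remaining.

5. Fit ln[S(t)/S(0)] = −kt, where S is band intensity and k is the decay constant. Calculate half-life as ln(2)/k to put the lines on a common scale.

6. Compare k across independent replicates, with empty vector as the baseline. If wild type raises k and C431S does not, conclude that parkin accelerates cyclin B turnover in a way that requires cysteine 431.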